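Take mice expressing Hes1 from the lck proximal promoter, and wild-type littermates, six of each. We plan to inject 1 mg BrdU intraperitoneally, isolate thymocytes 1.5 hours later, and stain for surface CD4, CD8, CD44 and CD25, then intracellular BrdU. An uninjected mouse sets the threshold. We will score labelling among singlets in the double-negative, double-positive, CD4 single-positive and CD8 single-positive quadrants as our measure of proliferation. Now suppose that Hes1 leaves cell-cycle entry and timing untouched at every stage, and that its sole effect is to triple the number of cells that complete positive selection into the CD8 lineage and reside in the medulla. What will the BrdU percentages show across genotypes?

A 1 mg dose of BrdU is roughly 40 to 50 mg/kg, enough to label thymocytes in S phase. It is largely cleared within about an hour, but equally in both genotypes. The 1.5-hour interval is also short beside the days needed for selection and medullary maturation, so little label moves into the mature compartments. Each percentage is essentially the S-phase fraction of whatever occupies the gate.

The difficulty is that the CD8 single-positive quadrant holds two very different populations. Immature single-positives, on their way from double-negative to double-positive, cycle rapidly, and roughly 30 to 50% may label. Mature medullary CD8 cells mostly rest, and perhaps 1 to 2% label. The immature cells would have to be very rare for this not to matter, but they commonly make up roughly a fifth to a third of the quadrant and supply most of its labelled cells.

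As an illustration, 100 wild-type cells might comprise 30 immature cells labelling at 40% and 70 mature cells labelling at 2%. That gives 12 plus 1.4 labelled cells, or about 13%. Tripling the mature cells gives 12 plus 4.2 labelled cells among 240, or about 7%. The other quadrants have their own denominators and escape this dilution.

The transgenics should therefore show roughly half the wild-type BrdU percentage in the CD8 single-positive quadrant, with essentially unchanged double-negative, double-positive and CD4 single-positive values. This would look like CD8-specific suppression of proliferation even though no cell has changed its cycling. CD44 and CD25 will not cleanly resolve the mixture, so TCRβ and CD24 should be added to score TCRβ-low, CD24-high immature cells separately from TCRβ-high cells. Labelling within each subset should then match across genotypes, while absolute counts reveal the tripled mature population.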